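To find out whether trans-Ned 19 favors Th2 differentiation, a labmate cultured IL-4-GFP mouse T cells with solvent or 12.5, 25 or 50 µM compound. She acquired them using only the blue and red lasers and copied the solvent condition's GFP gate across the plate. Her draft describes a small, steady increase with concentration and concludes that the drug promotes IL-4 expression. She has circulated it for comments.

The conclusion is premature. Leaving out UV excitation does not guarantee that trans-Ned 19 stays out of the GFP channel, and its fluorescence could produce the same steady increase on every repeat. By calculation, moving a normal negative population up one standard deviation turns 0.5% false positives into about 6%. Evidence for this interference is limited to one laboratory, so she should measure it locally.

The main revision is to rerun the plate with wild-type cells at every concentration, including solvent, under identical culture and acquisition conditions. Each wild-type sample's 99.5th percentile then becomes the gate for reporter wells at that concentration only. Any intensities need the matching wild-type median subtracted on a linear scale, and her other detectors need checking too.

She should also show how many treated wild-type cells cross her original gate. If that fraction grows as much as her reported increase, background could account for it. An effect that persists deserves an IL-4 ELISA and a second antagonist, such as BZ194, with proliferation tracked because 50 µM can restrain division.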